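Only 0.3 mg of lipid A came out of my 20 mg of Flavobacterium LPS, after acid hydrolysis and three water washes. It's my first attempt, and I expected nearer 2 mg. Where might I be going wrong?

My best bet is that you lost it in the water washes. Lipid A can form a fine suspension that pellets poorly once the acid is gone, so some leaves with every supernatant. Your expectation may also be a little high, since LPS with long sugar chains can yield only a few percent lipid A, but 1.5% is worth investigating.

If you kept the washes and hydrolysis supernatant, add chloroform and methanol to reach 2:2:1.8 chloroform, methanol and aqueous sample by volume. Mix in glass, spin at about 2,000 g for ten minutes and collect the lower phase. Re-extract twice with fresh lower phase, then dry in a preweighed vial. Next time, extract the whole hydrolysate this way instead of washing a pellet.

The next suspect is incomplete hydrolysis, especially if the LPS was lumpy or little precipitate appeared on heating. Sonicate it until evenly dispersed at about 5 mg/mL, then use 1% acetic acid at 100°C for two hours, checking that the pH is near 3. On 1 mg portions, compare one, two and three hours by TLC of the extracts. If release remains poor, try 2% acid, accepting some risk of phosphate loss, or pH 4.5 acetate with 1% SDS, which you'll need to remove before mass spectrometry. An occasional strain resists conditions that suit its relatives, so if both fail, raise acid and SDS stepwise and confirm the resulting spectrum by a second hydrolysis method.

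Finally, your 20 mg may include capsular polysaccharide, nucleic acid or salt. Strong absorbance at 260 nm calls for nuclease treatment and dialysis, while pelleting the LPS at about 100,000 g for several hours leaves much of the free polysaccharide behind.

To tell these apart, keep every fraction and run equivalent amounts of starting LPS and neutralised hydrolysate on a silver-stained gel. Surviving LPS bands mean incomplete cleavage, lipid in the washes means handling losses, and neither suggests that the starting material contains little lipid A. Check the balance too, because 0.3 mg is barely measurable on one that reads to 0.1 mg. What you have should still be plenty for mass spectrometry.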